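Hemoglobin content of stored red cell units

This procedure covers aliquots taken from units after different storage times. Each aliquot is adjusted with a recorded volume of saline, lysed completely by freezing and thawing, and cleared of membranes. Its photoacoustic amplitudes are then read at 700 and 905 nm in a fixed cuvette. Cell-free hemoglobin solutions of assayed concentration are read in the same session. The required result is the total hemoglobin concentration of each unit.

Every sample reaches the cuvette as a cell-free solution, just like the standards. Near-infrared readings understate hemoglobin when partly lysed, concentrated blood is judged against intact blood. Here no intact cells remain on either side, so use ordinary concentration calibration.

1. Bring samples and standards to one temperature, because the conversion of heat to sound depends on it.
2. Divide amplitudes by incident fluence and gain, so that instrument fluctuations do not appear as concentration differences.
3. Solve Pi = εHb(λi)·a + εHbO2(λi)·b for the two wavelengths and add a to b. Using the sum allows for differences in oxygenation.
4. Plot that sum against the standards' concentrations, including a blank, to establish the response and background.
5. Interpolate each sample within the calibrated range, then multiply by its dilution factor to recover the unit's concentration.
6. Periodically assay an aliquot before and after clarification, because discarded membranes can carry hemoglobin with them.
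7. Report total hemoglobin without a lysis correction, since preparation has removed any differences in cell integrity.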